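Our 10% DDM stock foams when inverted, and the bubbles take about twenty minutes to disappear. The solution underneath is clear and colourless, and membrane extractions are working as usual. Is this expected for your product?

Yes, this is normal for a 10% DDM solution. That concentration is roughly 200 mM, over a thousand times the critical micelle concentration of about 0.17 mM, and DDM stabilizes bubbles well enough for foam to last twenty minutes or longer. With a clear, colourless solution and extractions working as usual, you can keep using it.

There is no need to wait for the foam to settle: just pipette slowly from beneath it, or spin the tube for a minute or two at about 1,000 × g. Gentle swirling or rolling produces fewer bubbles than inversion. That matters most once protein is present, because proteins can denature at the air-water interface.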